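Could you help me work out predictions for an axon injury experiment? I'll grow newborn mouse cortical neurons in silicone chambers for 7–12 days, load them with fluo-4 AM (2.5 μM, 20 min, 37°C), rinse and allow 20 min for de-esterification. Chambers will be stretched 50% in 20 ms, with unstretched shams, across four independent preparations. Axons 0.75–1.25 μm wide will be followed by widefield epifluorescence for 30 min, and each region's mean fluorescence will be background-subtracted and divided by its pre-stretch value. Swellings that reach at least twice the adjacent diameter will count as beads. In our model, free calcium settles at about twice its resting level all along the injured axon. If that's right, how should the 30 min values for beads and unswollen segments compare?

Let's imagine we finish with flat shams, four consistent preparations and the false conclusion that beads hold extra calcium. Working backwards, the vulnerable step is dividing by the pre-stretch value. Fluo-4 brightness depends on both calcium and the amount of dye in view, so that division cancels geometry only if geometry stays fixed. Our shams don't bead, so they can't test this.

How large is the effect? Widefield collects light through essentially the whole thickness of these axons. When a 1 μm segment becomes a 2 μm bead, dye diffusing along the axon fills it, and we look through twice as much cytoplasm. Mean fluorescence within its outline roughly doubles at identical calcium. In a fixed box spanning the whole width, it follows cross-sectional area and could approach fourfold. That matches or exceeds the calcium effect itself.

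Could incoming water dilute the dye and cancel this? Only briefly, because a connected bead exchanges dye with its neighbours well within 30 minutes. Leakage and bleaching would dim both regions without removing the contrast.

So we should expect beads to read roughly twice as high as unswollen segments, or more, even with uniform calcium. Before dye loss, segments of unchanged width should give an F/F0 a little under 2, given fluo-4's sublinear response, and beads roughly 3.5–4 or higher. Segments that thin will read lower. To test the model, we should co-load a calcium-insensitive cytosolic dye and take the ratio, or use fura-2. That corrected signal should be equally elevated in beads and shafts.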